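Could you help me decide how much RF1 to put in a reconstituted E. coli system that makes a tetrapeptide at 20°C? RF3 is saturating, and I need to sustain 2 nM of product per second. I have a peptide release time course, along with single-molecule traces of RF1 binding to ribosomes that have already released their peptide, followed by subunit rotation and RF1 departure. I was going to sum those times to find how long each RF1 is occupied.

That sum could leave you about tenfold short of RF1. Ribosomes terminating for the first time undergo a slow activation before rotating, which your rebinding traces skip. Peptide release does not explain it, and extra RF3 cannot remove it. Expect roughly 30 s at 20°C, although under 1 s at 30°C.

Start with ribosomes carrying peptidyl-tRNA, and time the first RF1 binding through rotation to departure at 20°C. Multiply that time by your target rate. At 30 s, about 60 nM active RF1 is occupied, so supply more than that and confirm the output in bulk.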